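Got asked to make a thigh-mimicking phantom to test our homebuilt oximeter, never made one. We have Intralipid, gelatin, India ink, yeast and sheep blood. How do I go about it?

Start with a liquid phantom of Intralipid and blood, using yeast to sweep the saturation. Leave ink out, since it distorts the haemoglobin estimate.

1. In a dark container, prepare about two litres of phosphate-buffered saline at pH 7.4. Plain water would burst the red cells.
2. Include 40 to 50 mL of 20% Intralipid per litre, giving reduced scattering of roughly 8 to 10 per cm near 800 nm.
3. Add 30 to 50 mL of anticoagulated or defibrinated blood per litre, giving roughly 50 to 90 micromolar haemoglobin.
4. Hold at 37 °C and stir gently. Fix the waterproofed probe against the liquid, at least 5 cm from the walls and bottom. Air equilibration gives nearly full saturation.
5. Add about 2 g of prewetted yeast per litre and cover the surface with film. Saturation should approach zero over tens of minutes. If it stalls, add more yeast and a little glucose.
6. Bubble oxygen or air to reverse it, checking pH between cycles.

The plateaus test your endpoints. Intermediate accuracy needs a reference oximeter, or an oxygen electrode with a sheep dissociation curve.

To mimic thigh fat, cast 3, 6 and 12 mm sheets of 10% gelatin with about 1.2% lipid, and place them under the probe. Run these at room temperature, sealed in film, because gelatin melts when warm. Compare each saturation fall with a sweep without a sheet at the same temperature, even if your short and long separations agree. Multi-distance methods largely cancel thin absorbers like skin pigment, but fat can blunt the fall similarly at both separations. A gelatin, Intralipid and ink block is handy for drift checks.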